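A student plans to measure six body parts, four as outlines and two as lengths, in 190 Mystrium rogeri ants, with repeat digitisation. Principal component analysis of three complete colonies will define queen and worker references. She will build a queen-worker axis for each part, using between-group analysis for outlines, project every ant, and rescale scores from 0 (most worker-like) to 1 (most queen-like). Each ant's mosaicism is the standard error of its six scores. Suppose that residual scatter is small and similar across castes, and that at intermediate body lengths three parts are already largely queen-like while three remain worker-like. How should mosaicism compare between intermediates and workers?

An ant's proportions are set during larval and pupal development, when each part responds to nutrition and hormones. Once the adult cuticle hardens, collection, storage and waiting under the microscope scarcely alter its rigid parts. The gaster can telescope or shrink, shifting measured body length somewhat, but that cannot make three parts queen-like and three worker-like.

A more serious possibility is that scoring creates the pattern. Ants near either end of a bounded scale must have similar scores throughout, whereas intermediates have room to disagree. Yet that room does not force disagreement: an ant with every part halfway would score about 0.5 throughout and show almost no mosaicism. Projection and rescaling are linear, so they cannot turn a shared transition into early and late ones. Extreme specimens could offset individual scales, but with small, similar residual scatter those offsets should be far below the separation described.

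As a rough illustration, three scores of 0.8 and three of 0.2 give a standard deviation of 0.33 and a standard error of 0.13. A worker whose scores are all low, scattered by 0.05 to 0.1, has a standard error of about 0.02 to 0.04. Every ant has six scores, so the divisor is identical.

Mosaicism should therefore be clearly higher in intermediates than in workers, plausibly severalfold. It should peak at intermediate body lengths and fall towards queens as the remaining parts catch up, reflecting a real combination of queen-like and worker-like parts within individuals.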